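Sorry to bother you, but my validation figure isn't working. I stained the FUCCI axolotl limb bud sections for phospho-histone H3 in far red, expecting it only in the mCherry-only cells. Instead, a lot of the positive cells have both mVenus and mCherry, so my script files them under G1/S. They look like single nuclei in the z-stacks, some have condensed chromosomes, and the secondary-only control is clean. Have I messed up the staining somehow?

Your staining is probably fine. Phospho-H3 with condensed chromosomes is good evidence of mitosis, so the likely problem is the script's assumption that double positive always means G1/S. The axolotl Cdt1 reporter can build up again in G2 while the Geminin reporter lasts until anaphase, so cells entering mitosis can carry both colors. This may not hold in every tissue, so check it in your limb buds as you rescore.

I would make these changes:

- Score phospho-H3 first. Call strongly stained cells with condensed chromosomes M, and those with speckled staining in an intact nucleus late G2 or early prophase, whatever their color.
- Label the remaining double positives "G1/S or G2/M", since some may be G2 cells that have not yet gained phospho-H3.
- To separate those, compare integrated DAPI with green-only nuclei. G1/S cells should be similar and G2 cells about double. Use only whole nuclei, as sectioning often cuts these large ones.

Your secondary-only control already argues against mCherry bleeding into far red, provided it was FUCCI tissue imaged at the same settings. If DAPI is too noisy, label the next animals with EdU for longer than G2 plus M (try the 12 hours before harvest) and stain adjacent sections. Double positives in G2/M will have replicated during that time and be labeled, while those at G1/S stay blank. Adjust the duration so that mitoses are labeled and green-only nuclei essentially are not. The clearest confirmation is a movie of cultured cells going from red to double positive before dividing.

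You can keep these images for the figure. Show the separate channels for a few mitotic cells, and rerun any earlier G1/S counts, which may be inflated.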